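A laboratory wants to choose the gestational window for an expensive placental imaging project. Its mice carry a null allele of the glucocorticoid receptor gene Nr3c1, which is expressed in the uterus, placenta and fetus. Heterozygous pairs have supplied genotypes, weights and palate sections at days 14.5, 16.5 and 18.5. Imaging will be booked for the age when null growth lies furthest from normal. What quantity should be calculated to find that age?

The natural first move is to subtract wild-type littermate weight from null weight at each age. To see what this measures, write a fetus's weight as

W = B + C + G + L + e.

Here B is normal weight at that age, C is the effect of belonging to an intercross pregnancy, G is the effect of the fetus's own genotype, and L and e are litter and individual noise.

Nulls average B + C + G, while their wild-type littermates average B + C. Subtraction leaves only G. Yet a gene governing hormone action in the uterus and placenta could make C substantial, and no number of intercross litters will separate it from B. That requires pregnancies where C is zero, which leads to the design.

1. Run wild-type × wild-type matings concurrently with intercrosses at every age, matching colony, breeder age and parity. Their fetuses average B.

2. Hold these apart from all three intercross genotypes. Pooling wild types would contaminate B with C.

3. Obtain G within litters and C from intercross wild types minus the new controls. Schedule imaging by the size of C + G relative to B.

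4. Because L does not cancel between crosses, count dams as replicates and set their number from pilot litter variance. Fit cross, genotype, sex and litter size with litter random, separately by age, since effects can change sign.

5. Read palates blind in all four groups, plot defects against weight, and check near term to distinguish delay from lasting malformation.

6. If C is tightly bounded near zero, littermates suffice. If it departs from zero, inspect mating times and litter sizes and present both baselines.

7. Since C combines maternal, paternal and neighbor influences, locate it with reciprocal heterozygote × wild-type crosses or embryo transfer.

Support for this design comes from Dio3 on a single background, so C must be measured for this line.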